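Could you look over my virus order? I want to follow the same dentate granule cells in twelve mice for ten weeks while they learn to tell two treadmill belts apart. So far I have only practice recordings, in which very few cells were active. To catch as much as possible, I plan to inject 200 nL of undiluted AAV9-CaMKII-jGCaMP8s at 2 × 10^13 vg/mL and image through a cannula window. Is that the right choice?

Order GCaMP6f instead, and accept missing more small events. Strong expression of slow indicators such as jGCaMP8s or GCaMP6s in granule cells can cause generalized seizures, typically 6–8 weeks after injection and possibly earlier with implants. That falls inside your experiment, and the risk outranks sensitivity. GCaMP6f delivered the same way rarely does this, although the evidence is limited. Pilot dilutions for all ten weeks with the window in place, check weekly with 24–48 hours of video, EEG and EMG, and use the lowest dose that gives usable signals.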